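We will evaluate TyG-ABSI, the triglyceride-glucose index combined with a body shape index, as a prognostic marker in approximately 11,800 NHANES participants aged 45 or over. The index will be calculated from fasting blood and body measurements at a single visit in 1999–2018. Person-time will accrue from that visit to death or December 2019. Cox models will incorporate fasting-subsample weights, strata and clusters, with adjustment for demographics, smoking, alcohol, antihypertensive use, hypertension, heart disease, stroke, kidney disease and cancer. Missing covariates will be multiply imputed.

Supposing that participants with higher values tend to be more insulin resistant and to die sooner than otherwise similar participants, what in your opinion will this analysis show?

The design suits a prognostic question. The index is measured before follow-up begins, the fasting weights and survey structure are respected, and about 11,800 people of this age should yield roughly a few thousand deaths, enough to detect a modest association.

Could people already near death create the association through changes in their blood and body shape? They would need to supply a large share of the deaths and have consistently high values. However, NHANES examines non-institutionalised people well enough to attend, and follow-up averages roughly a decade, so most deaths will occur years after measurement. Major baseline diseases are adjusted for, and wasting pushes the index both ways, since it can raise ABSI while lowering triglycerides. Any distortion should be small, and a marker need not cause death to predict it.

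I expect the analysis to show that higher TyG-ABSI predicts higher mortality. The hazard ratio per standard deviation should exceed 1, shrinking somewhat after adjustment but remaining clearly elevated, with the greatest risk among those with the highest values.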